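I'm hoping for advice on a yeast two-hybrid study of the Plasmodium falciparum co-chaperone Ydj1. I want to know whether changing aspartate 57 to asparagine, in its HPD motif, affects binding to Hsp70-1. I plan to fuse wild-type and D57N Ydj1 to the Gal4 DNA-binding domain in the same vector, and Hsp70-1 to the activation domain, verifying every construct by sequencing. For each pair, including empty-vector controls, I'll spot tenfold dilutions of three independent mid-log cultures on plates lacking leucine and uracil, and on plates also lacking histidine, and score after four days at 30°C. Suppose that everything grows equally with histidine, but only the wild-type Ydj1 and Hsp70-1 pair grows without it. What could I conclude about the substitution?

Let's follow a yeast cell onto the plate. It arrives in mid-log growth, carrying both plasmids and a little stored histidine. That store may allow a few divisions, but four days of growth requires continuing HIS3 expression, so bait and prey must keep meeting in the nucleus. Equal growth with histidine tells us the mutant is not simply toxic, and the empty-vector pairs exclude self-activation.

Now we follow the mutant bait. If it misfolded and was degraded, the cell would starve just as it would if binding failed, and sequencing would not reveal that. How likely is this? We have changed one residue to another of nearly the same size, in an exposed loop, using the same vector as a working wild-type fusion. The HPD aspartate contacts Hsp70 directly and is not part of the helical core, so this substitution typically disables the J-domain while leaving it folded. A drop in abundance large enough to abolish growth across the dilutions is much less likely than loss of that contact. An anti-Gal4 blot would be useful confirmation.

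Finally, our cell reports through a threshold. A weakened interaction could make too little histidine for growth, so a blank spot does not mean zero affinity.

We can conclude that D57N disrupts the Ydj1–Hsp70-1 interaction detected by two-hybrid, reducing it below the assay's limit, as expected if the HPD motif is needed for binding. We cannot put a number on the loss of affinity, or infer the effect on ATPase stimulation without measuring it.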